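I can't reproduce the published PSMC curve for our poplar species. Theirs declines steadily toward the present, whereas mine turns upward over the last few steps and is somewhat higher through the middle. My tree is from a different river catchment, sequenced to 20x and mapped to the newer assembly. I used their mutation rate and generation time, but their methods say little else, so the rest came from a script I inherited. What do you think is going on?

My best bet is that your inherited script filters differently and lets false heterozygous calls through. Poplar has many duplicated regions, and mismapped copies can inflate and distort the curve. The final upturn may be a separate fitting problem, and some of the difference could be real.

- Check the filtering first. At 20x, keep sites between about 8x and 40x, require mapping quality of 30 and base quality of 20, mask repeats and poorly mappable sequence, and use only assembled chromosomes. Look for depth limits hard-coded for someone else's data. A clear fall in heterozygosity and in the middle of the curve would support this cause.
- The time intervals are the main suspect for the upturn. Whatever the script uses, compare `-p "4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with `-N25 -t15 -r5` as a starting point. This needs no new variant calling, so run it straight away. Splitting the first interval can create a false peak as well as remove one, so the pattern that suited their tree may not suit yours. Choose the one that minimises single-step spikes, without selecting against a broader rise or for a match to their curve. An upturn that shifts with the pattern, or scatters widely across 100 bootstraps, shouldn't be interpreted.
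- Your tree may have a different history. Gene flow between catchments or from another poplar species raises apparent population size. Long blocks of high heterozygosity at normal depth would suggest introgression.
- Their coverage or assembly may be responsible. Depth much below yours misses heterozygotes and tends to lower the curve, so theirs isn't necessarily the right one.

The most decisive test is to put their reads, if archived, through your pipeline at matched depth. If their tree then looks like yours, the difference is technical, and mapping to the older assembly will show whether the reference matters. If you recover their published curve and yours still differs under all three patterns, the difference lies in your sample, and a second tree from your catchment will show whether it is typical.

Failing that, ask the authors for their commands and .psmc file, which records the interval pattern. Also check that your plotting script takes their mutation rate per generation, as tree papers often quote it per year.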